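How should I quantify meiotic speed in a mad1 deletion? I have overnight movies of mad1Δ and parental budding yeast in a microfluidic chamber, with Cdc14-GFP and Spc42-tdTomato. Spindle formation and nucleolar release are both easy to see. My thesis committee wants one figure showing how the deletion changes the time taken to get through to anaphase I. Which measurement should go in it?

Best answer: Most people would count the minutes from spindle formation to Cdc14 release, but both ends of that interval can make mad1Δ look too fast. Cells lacking Mad1 or Mad2 often release Cdc14 before their kinetochores have even split at metaphase I. They also take longer to get from prophase exit to splitting, a delay you may miss by starting at spindle formation.

Build both genotypes with Rec8-GFP and Mtw1-tdTomato, leaving out the green Cdc14 tag. Call prophase exit when the scattered kinetochores regroup, and metaphase entry when that group becomes two. Call anaphase at the first frame of a sharp, lasting drop in bulk Rec8. Some Rec8 stays around centromeres until meiosis II, so don't wait for it all to vanish. Check your threshold against poleward separation in pilot movies of both genotypes, then apply one rule throughout.

Give the figure three panels, showing prophase exit to metaphase entry, metaphase duration, and their sum. Add mad3Δ, which shortens metaphase while keeping events in order, before attributing any effect to checkpoint loss.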